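Does a stronger signal always mean more of the target? In one transgenic mouse line, qPCR finds ovalbumin RNA in thymic cells that aren't supposed to make it. The assay may be counting RNA from the opposite strand, which encodes no ovalbumin but amplifies identically.

Likewise, microbiologists estimate bacterial polysaccharide by how much Congo red sinks with the cells in a centrifuge. The antibiotic gentamicin can bring the dye down too, making production look greater. Neither measurement records where its signal came from.

Exercise

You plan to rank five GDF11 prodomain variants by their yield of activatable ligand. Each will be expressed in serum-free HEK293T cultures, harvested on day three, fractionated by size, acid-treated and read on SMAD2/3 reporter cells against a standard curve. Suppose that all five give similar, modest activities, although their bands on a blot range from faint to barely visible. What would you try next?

Solution

This reporter also ignores origins, accepting TGFβ and activins along with GDF11. Host proteins in the fractions correspond to the wrong RNA strand, and acid to the antibiotic that generates a reading of its own. Acid can elicit activity without any expressed ligand, possibly from latent TGFβ. With expression so poor, that could inflate all five values and make different variants look alike. Untreated controls, titrations and standards need not expose it, and concentrating the samples would concentrate host proteins too.

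Repeat the assay with and without 100 nM GASP1, which selectively inhibits GDF11 and GDF8. Turn each response into mature GDF11 equivalents before subtracting, and rank by the difference. Compare the resistant activity with a matched empty-vector purification given the same hour at pH 2.5. If background dominates, purify further. Then check the variants without acid, using reporter cells transfected with their activating protease, TLL2.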